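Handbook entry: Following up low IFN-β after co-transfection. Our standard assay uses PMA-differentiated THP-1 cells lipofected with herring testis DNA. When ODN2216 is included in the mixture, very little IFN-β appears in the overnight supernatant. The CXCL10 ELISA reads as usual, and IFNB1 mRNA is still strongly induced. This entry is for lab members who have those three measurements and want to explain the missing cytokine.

1. Repeat with untreated cells and with stimulus plus an equal mass of control oligonucleotide whose terminal guanines are replaced by thymines. Measure viability, because CXCL10 secretion can persist in badly stressed cultures.
2. At about eight hours, add 100 µg/ml cycloheximide to hold ribosomes in place. Run cytosolic lysate on a 10–50% sucrose gradient and record absorbance at 254 nm. This is the decisive step, since polysome loss reveals a global shutdown that CXCL10 can escape.
3. Collect about four fractions and add equal foreign RNA to each before extraction, to correct for uneven recovery.
4. Run RT-qPCR. For each transcript, calculate 2^(Ct_spike − Ct_target) per fraction and divide by the sum across fractions. IFNB1 shifting lighter while CXCL10 shifts heavier indicates selective escape.
5. Without gradients, pulse with 1 µg/ml puromycin for ten minutes at about six hours, then immunoblot for puromycin against total protein staining. This reports only global synthesis.
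6. If translation is normal, examine secretion, protein stability and assay interference, since these can also separate mRNA from measured protein.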